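How can you detect a loss that your controls have also suffered? In optogenetic maze tests, light during the delay and test can erase novelty preference even in mice without the light-sensitive protein, possibly by distracting them. A sham with effects of its own uses up the range available to the treatment.

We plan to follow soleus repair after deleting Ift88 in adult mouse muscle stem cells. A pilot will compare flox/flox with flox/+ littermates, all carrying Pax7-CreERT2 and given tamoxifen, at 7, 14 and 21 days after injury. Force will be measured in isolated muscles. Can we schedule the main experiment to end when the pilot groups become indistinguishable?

The schedule rests on a reference that is itself perturbed, and such a reference can leave too little contrast to see. The flox/+ mice are our illuminated controls, and their deleted allele is the light. If they recover slowly, the gap may sink into the noise while knockouts are still impaired. We would stop early and declare recovery complete. Light might be shielded, but here we need different animals.

Heterozygous Ift88 deletion can lower stem cell ciliation and muscle regeneration, so these partial-loss mice understate the knockout deficit when used as controls. This plausibly holds in soleus, though it needs confirming. Add tamoxifen-treated Pax7-CreERT2/+; Ift88 +/+ littermates at every pilot time point. Plot heterozygotes separately to see whether they lag, and choose the final day from the comparison of knockouts with +/+ mice.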